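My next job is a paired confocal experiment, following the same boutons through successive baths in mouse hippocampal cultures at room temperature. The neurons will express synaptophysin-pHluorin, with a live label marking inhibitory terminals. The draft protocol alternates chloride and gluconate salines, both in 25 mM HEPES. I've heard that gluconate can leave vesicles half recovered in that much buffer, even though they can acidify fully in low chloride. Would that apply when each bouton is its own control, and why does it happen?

Yes, it applies. Pairing removes differences between boutons, but each round of endocytosis still takes up the current bath. In gluconate, the HEPES present at that moment limits how far glutamatergic vesicles acidify. They stop early in 20–25 mM and finish in 5 mM. With chloride or methanesulfonate they finish even in 25 mM, so neither pairing nor equal buffer rescues the draft.

As for why, my leading explanation is that chloride leaving the vesicle helps glutamate enter, which in turn keeps the proton pump working. What sets gluconate apart from methanesulfonate could be extra buffering, or it could be how readily it crosses membranes or how it affects the glutamate transporter.

I'll need five reservoirs at pH 7.3. Two will hold chloride and gluconate in 5 mM HEPES, and three will hold chloride, gluconate and methanesulfonate in 25 mM. Substituting sodium salts for all 119 mM NaCl leaves 10.5 mM chloride. Iodide would waste a line, since vesicles reacidify as usual in it.

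I'll switch shortly before each recording and bracket the two key substitutions with their buffer-matched chloride runs. High-buffer gluconate goes last, to keep its residual signal out of later baselines. I'll set aside the labelled GABAergic boutons, which recover normally, then normalise the others to the end of stimulation and fit where they settle.

In separate runs, I'll rapidly apply pH 5.25 saline with 45 mM MES instead of HEPES just after the train, and also without a train as a control. Fitting the protected signal should give a time constant of about 5 seconds in chloride, and longer with either substitute. If the plateau appears under every substitution, I'll examine retrieval and free calcium first.

I'm rewriting the protocol around low-buffer gluconate and methanesulfonate, and only the slowing seen in both will count as a chloride effect.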